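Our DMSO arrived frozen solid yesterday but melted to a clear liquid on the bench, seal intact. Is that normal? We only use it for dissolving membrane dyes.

Yes, that is normal, and the DMSO is fine to use. It freezes at about 18.5 °C, so it often arrives solid in cool weather, and freezing and thawing do it no harm.

Make sure it has melted completely, swirl it, and let it reach room temperature before opening so that it doesn't collect condensation. Store it tightly capped at room temperature, away from light, because it absorbs water from the air and wet DMSO dissolves lipophilic dyes less well. If it freezes again, stand the closed bottle in lukewarm water.

Your dye stocks will also freeze in the fridge or freezer. Small, light-protected aliquots at −20 °C suit most of them, and each should be fully thawed and mixed before you pipette from it.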